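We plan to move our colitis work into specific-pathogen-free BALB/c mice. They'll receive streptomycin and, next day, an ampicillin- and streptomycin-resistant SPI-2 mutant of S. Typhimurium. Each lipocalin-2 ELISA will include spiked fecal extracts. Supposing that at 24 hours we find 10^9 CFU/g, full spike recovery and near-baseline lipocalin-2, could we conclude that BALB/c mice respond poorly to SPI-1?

A failed ELISA is the obvious worry, but full spike recovery would dispose of it.

The weak link is treating successful colonization as proof of an adequate challenge. Thinning a resident community also selects its survivors, and the host's reaction can depend on that selection even when the newcomer thrives. You could therefore credit BALB/c genetics with a quietness that belongs to their streptomycin-treated flora.

In C57BL/6 mice, streptomycin can permit dense growth of a SPI-2 mutant with hardly any day-one colitis, although SPI-1 is intact. Ampicillin yields about a hundredfold more lipocalin-2, for reasons still unidentified. The direction holds in 129S6 mice, but in BALB/c it needs checking.

Split littermates between your regimen and one oral gavage of 20 mg ampicillin, 24 hours before 5 × 10^7 CFU. Confirm low lipocalin-2 before infection, then repeat it at one day with counts and cecal histology. If the ampicillin group is clearly inflamed, drop the claim and use that pretreatment.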